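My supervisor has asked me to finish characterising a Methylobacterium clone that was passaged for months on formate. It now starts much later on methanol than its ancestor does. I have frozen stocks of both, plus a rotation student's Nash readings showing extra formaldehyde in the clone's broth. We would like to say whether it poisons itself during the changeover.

I cannot settle this from broth, since a clone that merely leaks could release several times more while remaining healthy inside. I need internal formaldehyde and survival together.

I'll start both strains dense, around OD600 0.2, and collect pellets and colony counts every two to three hours. After removing all medium, I'll bead-beat the pellets and run Purpald assays on cleared lysates, multiplying each concentration by resuspension volume over total cell volume. I'll favour poisoning only if the clone's pool exceeds its ancestor's while its viability drops.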